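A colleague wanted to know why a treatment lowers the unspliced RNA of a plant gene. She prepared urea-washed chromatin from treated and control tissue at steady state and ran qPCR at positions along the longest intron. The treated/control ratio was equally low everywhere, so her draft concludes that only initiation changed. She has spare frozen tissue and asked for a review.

Tile the intron in total RNA too. Washed chromatin may retain excised introns whose slow decay adds 3' signal, cancelling the nascent gradient and disguising faster splicing as reduced initiation. This is unlikely in typical long mammalian introns.

Check the control's calibrated total RNA profile first. If it declines, lariat degradation outpaces elongation, and a total RNA ratio rising toward the 3' end indicates slower splicing. If it climbs, that rise suggests faster splicing.

Then fit both ratio profiles using signal = initiation × [distance remaining/elongation speed + 1/processing rate + f × position/lariat degradation speed]. Set the retained fraction f to 1 for total RNA and estimate it for chromatin.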